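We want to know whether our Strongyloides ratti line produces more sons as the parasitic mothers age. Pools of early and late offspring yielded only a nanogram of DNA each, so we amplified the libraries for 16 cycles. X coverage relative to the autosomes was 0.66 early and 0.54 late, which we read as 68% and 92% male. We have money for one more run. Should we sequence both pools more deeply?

Sixteen cycles on such an AT-rich genome is what catches my eye. Amplification can shortchange the slightly AT-richer X, leaving even XX animals at roughly two-thirds of autosomal coverage. Extra reads would preserve that distortion.

Spend the run on several known-female libraries, prepared and analysed exactly like your pools. Not every lab sees this deficit, and these will show whether you do. Divide each pool's ratio by the female ratio, subtract from one and double. If females gave 0.68, your estimates would become about 6% and 41%, assuming equal DNA per offspring.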